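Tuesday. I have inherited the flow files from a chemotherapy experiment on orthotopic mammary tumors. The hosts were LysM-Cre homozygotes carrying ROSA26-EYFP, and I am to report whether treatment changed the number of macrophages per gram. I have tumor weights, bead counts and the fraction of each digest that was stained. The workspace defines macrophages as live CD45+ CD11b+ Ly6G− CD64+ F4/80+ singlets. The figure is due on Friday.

Reading the gate hierarchy comes first, because it tells me whether a macrophage had to glow to be counted. With this strain, an EYFP gate could discard around half the tumor macrophages and most tumor neutrophils. Neither homozygous Cre nor good labeling in healthy blood would protect me from that.

This hierarchy identifies the cells by surface markers all the way down. A macrophage counts whether or not its reporter is on, so I can do the ordinary analysis. Dividing by a labeled fraction would only inflate my totals.

For each tube, I will multiply macrophage events by beads added over beads acquired. I will divide by the fraction of digest stained and then by tumor weight, and compare groups with each mouse as one replicate.

Low labeling in tumors is not a consistent finding across labs. If anyone later wants to use EYFP as a macrophage marker, I should check its coverage within this gate against a Cre-negative tumor. Friday's figure can go ahead with the existing gates.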